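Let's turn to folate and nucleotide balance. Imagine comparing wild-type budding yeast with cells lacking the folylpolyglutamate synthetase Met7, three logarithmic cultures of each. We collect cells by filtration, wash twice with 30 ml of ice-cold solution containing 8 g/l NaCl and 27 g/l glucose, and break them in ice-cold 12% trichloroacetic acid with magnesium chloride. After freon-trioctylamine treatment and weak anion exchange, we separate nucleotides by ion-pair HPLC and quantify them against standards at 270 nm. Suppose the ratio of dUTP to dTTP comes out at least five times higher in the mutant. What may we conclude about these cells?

We may conclude that cells lacking Met7 have a marked excess of dUTP relative to dTTP, as we would expect if their thymidylate synthesis is impaired.

Met7 adds glutamate residues to folates, which helps to retain them in the cell and makes them better cofactors. Thymidylate synthase needs one of these folates, 5,10-methylenetetrahydrofolate, to convert dUMP into dTMP. When that step slows, the supply of dTTP falls, while dUMP accumulates and some is phosphorylated to dUTP. Both changes raise the ratio, and the individual measurements will tell us how much each contributes.

We might wonder whether washing live cells has disturbed the pools, since nucleotides turn over quickly. To explain our result, however, the washes would have to shift one triphosphate fivefold against another, and do so differently in the two strains. Washing on a filter takes roughly a minute or two, the cold slows enzymes greatly, and the glucose guards against starvation. Both strains receive the same treatment, and any modest loss of energy would tend to lower dUTP and dTTP together, leaving their ratio much less affected than their amounts. The acid then stops metabolism. The washes are therefore not a credible source of so large a difference, and we can attribute it to the loss of Met7.

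The ratio matters because replicative DNA polymerases discriminate poorly between dUTP and dTTP, so their relative abundance largely determines how often uracil is inserted opposite adenine. We have not measured uracil in DNA, but we can reasonably predict that the mutant incorporates more of it, and that its excision creates more abasic sites and strand breaks. Our measurement thus links defective folate polyglutamylation to a nucleotide imbalance capable of damaging the genome.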